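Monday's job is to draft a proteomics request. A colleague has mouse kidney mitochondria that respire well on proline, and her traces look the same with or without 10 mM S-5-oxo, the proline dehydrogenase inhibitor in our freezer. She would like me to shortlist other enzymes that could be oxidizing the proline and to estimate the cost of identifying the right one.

Before I price anything, I need evidence that there is another enzyme to find. S-5-oxo at this dose inhibits proline respiration in mouse liver, yet leaves kidney essentially untouched even when proline dehydrogenase is doing the work. Her traces cannot exclude it.

I will ask for a rerun with tetrahydro-2-furoic acid (THFA), which is effective in both tissues. We need 2, 5 and 10 mM against a fixed 5 mM proline, plus 2 mM ADP and no glutamate, malate or succinate. A liver chamber will show whether our S-5-oxo stock works, though it cannot validate the compound for kidney.

I also want membrane potential recordings. If proline's signal survives rotenone and atpenin A5, disappears with myxothiazol and falls with THFA, I will credit proline dehydrogenase and advise shelving the search.

The evidence for this tissue difference is narrow, so our own check matters. I would draft the shortlist only if substantial proline respiration remained after a direct activity assay confirmed that the enzyme was blocked.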